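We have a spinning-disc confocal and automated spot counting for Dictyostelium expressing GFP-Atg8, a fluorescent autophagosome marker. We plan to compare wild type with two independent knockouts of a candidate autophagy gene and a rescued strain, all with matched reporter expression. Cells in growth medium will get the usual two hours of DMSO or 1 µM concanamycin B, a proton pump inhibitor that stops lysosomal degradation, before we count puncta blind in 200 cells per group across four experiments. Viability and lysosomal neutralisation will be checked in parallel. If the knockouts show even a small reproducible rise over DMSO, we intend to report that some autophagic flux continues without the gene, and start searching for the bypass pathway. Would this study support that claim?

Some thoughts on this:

Matched reporter expression, blind counting and two knockouts with rescue make it unlikely that a reproducible rise would come from scoring bias or an odd clone. Your parallel checks should also reveal dying cells or an ineffective drug. What remains is whether extra spots must be material that would otherwise have been degraded.

GFP-Atg8 can collect on unfinished autophagic membranes or in protein aggregates, both common in Dictyostelium autophagy mutants, and your counter will score these alongside completed autophagosomes. A constant background of them would cancel when you subtract the DMSO count. The inference therefore holds only if concanamycin leaves their formation unchanged.

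That is doubtful here. Amoebae in growth medium feed by engulfing nutrients and digesting them in acidic compartments. Neutralising those compartments cuts their food supply even in rich medium, and two hours is ample for a starvation response. The proton pump also drives the contractile vacuole, so inhibiting it can add osmotic stress. Either could recruit more Atg8 to autophagosome assembly sites. In a knockout blocked at a later step, those structures would pile up, producing a rise with no delivery to lysosomes at all. The cells could be fully viable, their lysosomes properly neutralised, and the effect identical in all four experiments.

Neutralisation also restores fluorescence to GFP dimmed by acid. That could reveal true autophagic delivery, so it worries me less, although spots alone cannot tell you how the reporter got there.

As designed, the study would not support the claim, and I think drug-induced dead-end structures are a serious risk when the rise is small. Before searching for a bypass, test delivery without concanamycin by blotting for free GFP released from a cytosolic cargo such as GFP-Tkt1, using the mild ammonium chloride treatment that preserves the fragment. Include an atg1 null in both assays to define the background without autophagy. Report residual flux only if cargo cleavage in your knockouts clearly exceeds that background.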